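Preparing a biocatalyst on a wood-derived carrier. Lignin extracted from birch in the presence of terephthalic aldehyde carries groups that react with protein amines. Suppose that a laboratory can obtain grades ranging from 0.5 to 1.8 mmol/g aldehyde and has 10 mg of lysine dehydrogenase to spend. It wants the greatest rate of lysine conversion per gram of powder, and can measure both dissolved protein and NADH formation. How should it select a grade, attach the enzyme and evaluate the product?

Aldehyde density is the main determinant of success. Conventional practice favours few reactive groups, because attachment at many points can distort a protein. Lysine dehydrogenase on this lignin behaves in the opposite way, with dense grades yielding some thirty times the activity of sparse grades. The starting material should therefore carry about 1.5 mmol/g. Dense groups may shield the protein from the hydrophobic backbone, although differences in porosity could also account for the effect.

The preferred preparation adds a layer of polyethyleneimine (PEI), which binds the enzyme reversibly and raises activity another two- to threefold. Lignin (0.5 g) is incubated for 16 h in 5 mL of branched 60 kDa PEI (10 mg/mL in 100 mM bicarbonate, pH 10). It is filtered, reduced for 1 h with 5 mL sodium borohydride (1 mg/mL) and washed. Enzyme (5 mL at 0.5 mg/mL in 10 mM phosphate, pH 8) is then bound for 1 h at 25 °C.

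Where covalent attachment is essential, 0.5 g of uncoated dense lignin is shaken with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C, then filtered and reduced in the same way. Grafting glucosamine first, followed by reduction and periodate oxidation to create new aldehydes, improves recovery while keeping the linkage covalent. A portion reduced before it meets the enzyme reveals background adsorption, which can account for most of the uptake.

Dissolved protein is a poor guide to quality, because sparse and dense grades both remove nearly all of it. Instead, the washed solid is assayed for NADH formation, and its total activity is divided by the activity offered. Even good preparations recover only a modest share, below that on conventional supports.

This laboratory should coat the grade nearest 1.5 mmol/g with PEI, divide its enzyme among four 0.5 g portions, and rate the product by its measured activity per gram.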